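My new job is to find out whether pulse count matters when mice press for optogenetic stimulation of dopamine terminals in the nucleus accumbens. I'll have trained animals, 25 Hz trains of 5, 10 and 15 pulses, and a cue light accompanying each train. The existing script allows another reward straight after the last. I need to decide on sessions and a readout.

The script could make unequal rewards look alike. With ventral tegmental stimulation, mice press about equally for 4, 8 and 16 pulses at 25 Hz, and it takes a change such as a 1 s lockout to expose the longer trains' advantage.

After pressing settles, I'll cross 5 and 15 pulses with 0 and 1 s lockouts, timed from train offset. Every mouse gets all four conditions, counterbalanced. I'll compare press rates outside stimulation and leave aside rewards earned, which the schedule restricts. I'll add pilot sessions on random ratios averaging 5–10 too.

Can I count on this? The lockout effect holds for experienced males receiving uncued ventral tegmental stimulation. With terminals and a cue, and with results differing among labs, it is something to try. So are the ratios, whose evidence comes from rats working for different frequencies.

If the gap between 5 and 15 shows up or broadens at 1 s, I'll conclude that the old script hides differences and run all three lengths with the lockout.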